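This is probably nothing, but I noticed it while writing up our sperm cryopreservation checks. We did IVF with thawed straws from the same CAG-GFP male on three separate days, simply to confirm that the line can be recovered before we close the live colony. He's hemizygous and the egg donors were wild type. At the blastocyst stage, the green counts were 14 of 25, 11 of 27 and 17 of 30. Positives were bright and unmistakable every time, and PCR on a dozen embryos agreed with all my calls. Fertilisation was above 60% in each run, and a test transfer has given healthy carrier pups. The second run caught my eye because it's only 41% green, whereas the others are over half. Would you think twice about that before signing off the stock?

No, I'd sign it off. A hemizygous male should give half green embryos, and you have 42 of 82 overall, or 51%. In the second run you'd expect 13 or 14 of 27, so 11 is only two or three embryos short. Chance alone gives a count that low or lower about one time in five.

You've also shown what matters for recovery: the straws fertilise well on separate days, your calls agree with PCR, and the transfer produced healthy carriers. Another IVF would only use up straws and donors.

Record the three counts and the pooled figure as consistent with Mendelian transmission. If you haven't already, split the remaining straws between two tanks and file the genotyping protocol and strain background with them, then go ahead and close the colony.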